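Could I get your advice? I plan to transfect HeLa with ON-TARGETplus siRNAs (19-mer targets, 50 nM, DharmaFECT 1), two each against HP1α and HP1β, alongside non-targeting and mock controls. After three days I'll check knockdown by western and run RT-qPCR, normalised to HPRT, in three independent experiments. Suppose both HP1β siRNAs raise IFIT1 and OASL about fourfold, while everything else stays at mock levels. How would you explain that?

IFIT1 and OASL are both interferon-stimulated genes, so I'd first ask whether the RNA you transfect could be switching them on. Duplexes can trigger innate sensors, and 50 nM is a fairly generous dose. However, standard short, chemically modified synthetic siRNAs are poor triggers, and your non-targeting and HP1α duplexes share the same chemistry, dose and lipid while leaving both genes at mock levels. That argues strongly against a general response to transfection.

A sequence-specific effect, through an immunostimulatory motif or a seed match, remains possible for any one siRNA. To explain your result, though, it would have to occur in both independent HP1β sequences, to a similar extent, and in none of the other duplexes. HeLa cells also have little of the TLR7 and TLR8 activity responsible for most motif-driven sensing. I'd consider that coincidence unlikely.

Normalisation could mislead if HP1β loss lowered HPRT, but it would take a fourfold fall, or about two cycles at equal RNA input. You would see that in the raw Ct values, and any other transcripts you measured would appear to rise too.

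Provided the westerns confirm depletion, I'd explain this as an on-target effect: HP1β normally helps keep IFIT1 and OASL expression low in HeLa, and a comparable HP1α knockdown is not enough to release them. The data don't say whether HP1β represses these genes directly or whether its loss activates signalling upstream, for example by derepressing repeat RNAs. An siRNA-resistant HP1β rescue would strengthen the attribution. For the mechanism, I'd look at HP1β occupancy by ChIP and test whether the induction survives JAK or TBK1 inhibition.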